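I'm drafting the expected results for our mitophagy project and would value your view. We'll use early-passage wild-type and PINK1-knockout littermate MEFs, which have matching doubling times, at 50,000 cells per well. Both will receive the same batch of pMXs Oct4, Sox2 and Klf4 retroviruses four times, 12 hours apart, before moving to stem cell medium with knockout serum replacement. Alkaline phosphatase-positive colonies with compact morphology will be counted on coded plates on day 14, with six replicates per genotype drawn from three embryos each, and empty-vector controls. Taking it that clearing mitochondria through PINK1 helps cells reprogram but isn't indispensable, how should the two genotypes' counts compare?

The first thing I notice is the pMXs vectors, which only integrate efficiently in dividing cells. If the knockout fibroblasts cycled more slowly or were nearer senescence, they could receive less Oct4, Sox2 and Klf4 and make fewer colonies for that reason alone. But yours are early-passage littermate cells with matching doubling times, plated at the same density and given the same virus batch. Four rounds spanning 36 hours should give both populations ample opportunity to be infected and divide, and I see no good reason for PINK1 loss to block retroviral entry or integration. Using three embryos per genotype also limits the influence of one odd preparation. So unequal delivery is unlikely to drive this comparison.

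That leaves the biology. Reprogramming involves replacing the fibroblast's mature mitochondrial network with fewer, simpler mitochondria as metabolism shifts towards glycolysis. If PINK1-dependent clearance helps that transition, fewer knockout cells should complete it by day 14. Since it isn't indispensable, some will still get through, perhaps later, using other routes of mitochondrial turnover.

I would write that PINK1-knockout MEFs are expected to yield fewer compact, alkaline phosphatase-positive colonies than wild type, with counts still above the empty-vector controls, which should have essentially none. Your premise doesn't fix the size of the reduction, so I'd predict its direction without a fold change: wild type highest, and knockout reduced but not zero.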